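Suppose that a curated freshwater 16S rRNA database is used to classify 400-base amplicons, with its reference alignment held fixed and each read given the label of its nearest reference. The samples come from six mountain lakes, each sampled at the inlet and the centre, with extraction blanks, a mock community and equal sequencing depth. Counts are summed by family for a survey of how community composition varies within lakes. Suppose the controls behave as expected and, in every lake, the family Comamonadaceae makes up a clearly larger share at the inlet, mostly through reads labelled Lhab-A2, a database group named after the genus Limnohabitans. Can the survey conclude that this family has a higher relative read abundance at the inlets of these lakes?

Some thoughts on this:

What you have in hand is a set of reads, each assigned to its closest reference and then pooled by family. The step most open to doubt is the move from the label Lhab-A2 to an actual lineage, because a database group named after Limnohabitans need not match that genus exactly, and 400 bases often cannot separate close relatives.

For that to undermine your result, though, the reads would have to belong outside Comamonadaceae. Confusing one Limnohabitans group with another, or with a neighbour such as Rhodoferax, only moves counts within the family and leaves its total unchanged. Some taxonomies fold this family into a broader Burkholderiaceae, but that changes the naming, and your fixed reference applies one definition throughout.

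Nearest-reference assignment also forces a label on organisms missing from the database, and inlets can carry soil and stream bacteria. Yet an unrelated organism would generally land nearer some other reference than one nested within Comamonadaceae. Reads landing on Lhab-A2 are most likely to be its close relatives, and an amplicon this long usually resolves families well. Your well-behaved mock community adds some support, while the blanks argue against reagent contamination.

Differences in gene copy number, primer matching or the abundance of other bacteria could all separate read share from cell numbers. Your claim concerns relative read abundance, however, so it does not depend on that conversion. As for chance, the lake is the unit of replication, and six out of six agreeing in direction would occur about one time in 32 if neither position were favoured. That is modest on its own for a family picked from many, but you are describing clear differences in these particular lakes, at equal sequencing depth.

Yes, you can conclude that Comamonadaceae has a higher relative read abundance at the inlets of these lakes as sampled. I am confident in that reading, and uncertainty about the genus behind Lhab-A2 does not weaken it.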